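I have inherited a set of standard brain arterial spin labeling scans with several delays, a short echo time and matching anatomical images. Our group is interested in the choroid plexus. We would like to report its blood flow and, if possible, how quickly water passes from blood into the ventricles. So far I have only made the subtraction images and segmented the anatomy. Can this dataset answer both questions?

It can give you flow, but water transfer needs another acquisition, with echo times of about 1.3–1.8 s.

You still have to model cerebrospinal fluid (CSF) to estimate flow properly. Some label reaches it at standard delays, and the conventional two-tissue correction mistakes this for perfusion. That adds roughly three tenths to plexus signal and one tenth to cortical signal.

Align your segmentation with the subtraction images, making sure the plexus is classed as gray matter. After fitting and removing the arterial contribution, solve this by least squares in 5×5 blocks, delay by delay:

signal = a·(gray fraction) + b·(white fraction) + c·(CSF fraction)

A Buxton fit to a, in a region enclosing the plexus and nearby fluid, yields flow.

Although c looks like your second answer, it also soaks up leftover signal from arteries in the fluid spaces. Plot it over time: true inflow to CSF climbs slowly, whereas arterial contamination peaks early and fades.

Human evidence for the correction's size is limited, so refit without c to see your own.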